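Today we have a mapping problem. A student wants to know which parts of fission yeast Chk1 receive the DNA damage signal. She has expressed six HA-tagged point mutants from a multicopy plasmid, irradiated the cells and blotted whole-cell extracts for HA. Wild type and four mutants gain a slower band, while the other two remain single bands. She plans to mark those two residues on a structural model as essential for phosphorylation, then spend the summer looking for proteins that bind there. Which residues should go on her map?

Only a fraction of Chk1 shifts after damage, and that fraction is smaller with multicopy expression than with an integrated gene. A mutation can lower it further, until a protein that is still phosphorylated looks like a single band. Her wild-type lane cannot exclude this, because it shows only that a wild-type response is visible. So she has four positives and two unknowns.

Before drawing the map, she must immunoprecipitate those two proteins and probe for the phosphate itself.

She grows both mutants, wild type, nonphosphorylatable S345A and empty vector. Half of each culture stays untreated. The rest receives 100 J/m² of UV on filters and recovers in medium until wild-type phosphorylation is strong. She bead-beats in cold 10 mM sodium phosphate pH 7, 150 mM NaCl, 1% NP-40, 10 mM EDTA, 50 mM NaF and 2 mM DTT, with orthovanadate and protease inhibitors, and clears at low speed.

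Now note the scale. She rotates 10 mg of protein in 500 µL for an hour at 4°C with enough mouse anti-HA to deplete Chk1, then adds 50 µL of protein A beads for another hour. After three washes in lysis buffer, she boils for five minutes in 120 µL of 2× Laemmli buffer and runs two 55 µL portions on 8% gels. One blot gets antibody against fission yeast Chk1 phospho-S345, and the other gets rabbit anti-HA.

Any reproducible induced phospho-band, however faint, means that the mutant still receives the signal. She records "no detectable S345 phosphorylation" only if that band is absent, recovery matches wild type, wild type responds and the negative controls are blank. Poor recovery settles nothing, and good UV survival in a negative should make her question her sensitivity.

The evidence for this procedure is limited, and it says nothing about other sites. Even her confirmed negatives therefore go on the map as candidates.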